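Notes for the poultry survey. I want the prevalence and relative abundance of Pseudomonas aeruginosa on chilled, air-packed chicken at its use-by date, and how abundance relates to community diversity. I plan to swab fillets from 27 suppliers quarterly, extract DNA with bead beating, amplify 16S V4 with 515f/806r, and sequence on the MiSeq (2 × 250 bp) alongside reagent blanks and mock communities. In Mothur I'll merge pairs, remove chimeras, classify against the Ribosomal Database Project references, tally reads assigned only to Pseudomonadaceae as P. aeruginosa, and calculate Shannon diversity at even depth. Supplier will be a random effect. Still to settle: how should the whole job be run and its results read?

Any P. aeruginosa on a fillet first has to pass through chilled storage. It grows poorly or not at all at refrigeration temperatures, whereas relatives such as P. fragi, P. lundensis and P. fluorescens thrive on meat in air. By the use-by date, these spoilage organisms often dominate, and P. aeruginosa is probably absent or outnumbered by orders of magnitude.

Swabbing leaves some attached cells behind, but neither it nor bead beating should strongly favour one pseudomonad. All their DNA enters the PCR and becomes V4 fragments of about 253 bases, which offer limited species resolution. The standard RDP classification in Mothur then stops at genus. Real P. aeruginosa reads may therefore enter the Pseudomonas bin and be left out of the tally, while any family member with insufficient genus confidence enters the unclassified Pseudomonadaceae bin and is counted.

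That last step decides the outcome. A family-only assignment expresses uncertainty and does not identify a species. Even if P. aeruginosa in the mock lands in that bin, chicken organisms can land there too. If spoilage pseudomonads supplied half of 20,000 reads and just 1% were unresolved, there would be 100 false P. aeruginosa reads, with perfectly clean blanks.

The error then passes into the diversity analysis. Spoilage dominance lowers Shannon diversity arithmetically, so a bin tracking those organisms could yield a convincing negative association. Even depth and a supplier effect would not correct it.

As planned, the survey would probably greatly overstate prevalence. Keep the sequencing for genus composition and diversity, but sample a standard area and measure P. aeruginosa with validated species-specific qPCR, such as ecfX. Add enrichment and selective culture with confirmed isolates if viable prevalence matters. Estimate relative abundance against total 16S qPCR, allowing for copy number, and model it against diversity, season and supplier only if enough samples are quantifiable. Expect abundant spoilage Pseudomonas and sporadic, low-level P. aeruginosa.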